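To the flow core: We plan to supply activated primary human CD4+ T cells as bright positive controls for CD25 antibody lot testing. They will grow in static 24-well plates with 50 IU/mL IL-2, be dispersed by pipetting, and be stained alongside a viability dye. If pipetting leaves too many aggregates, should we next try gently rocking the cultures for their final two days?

Nonspecific staining of any cells killed by the motion needn't trouble you, since your dye will exclude them.

Our concern is that you would be changing how the cells live to make them easier to handle. Cells that gather together may sustain each other's state, so keeping them apart for days can weaken the very property they were grown for. You need CD25 brightness, and the clumps may help maintain it, although that explanation is untested. A dimmer control could lead you to reject a good antibody lot.

Gentle agitation can lower both CD25 and ICAM-1 on already activated CD4+ cells, even with your IL-2 supplement. Findings differ between labs, and the evidence doesn't separate motion from well width, so check before adopting it.

Try an EDTA-containing buffer and a strainer at harvest first. If you still need the rocker, divide one activated batch per donor between identical static and rocked plates at equal volume and density. Stain both markers with a trusted lot at the split and at 48 hours. Compare intensity across all live single cells, because a population can fade while remaining entirely positive. If the rocked cells are dimmer, keep growing your controls in static plates.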